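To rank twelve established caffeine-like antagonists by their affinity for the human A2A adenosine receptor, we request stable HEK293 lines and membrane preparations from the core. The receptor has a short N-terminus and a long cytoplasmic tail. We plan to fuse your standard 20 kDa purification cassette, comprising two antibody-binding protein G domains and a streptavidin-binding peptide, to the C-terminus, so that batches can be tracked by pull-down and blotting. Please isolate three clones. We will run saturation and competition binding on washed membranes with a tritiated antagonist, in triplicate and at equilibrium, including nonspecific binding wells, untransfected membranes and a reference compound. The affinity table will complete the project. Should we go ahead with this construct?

The tagged receptor differs from the native one by 20 kDa on its cytoplasmic end, so could that reach the binding site? Caffeine-like antagonists bind within the transmembrane bundle, towards the extracellular face. The cassette would sit across the membrane, at the end of a flexible tail of about 120 residues. A2A retains antagonist binding even when much of that tail is removed, so direct interference seems very unlikely. This placement also leaves the short N-terminus free for normal membrane insertion.

Might the cassette disturb partners that bind the tail, or coupling to Gs? It might, and that would matter for signalling, trafficking or high-affinity agonist binding. Here, however, both the tracer and the competitors are antagonists, whose binding depends little on coupling. The project ends with the affinity table, so no later conclusion relies on those functions.

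Could the protein G domains pick up something that untransfected membranes would lack? They bind immunoglobulin, but in living cells they face the cytosol, away from the culture medium. The membranes are then washed, and the binding assay needs no antibodies. Neither protein G nor the streptavidin-binding peptide offers an obvious pocket for these small ligands, and the reference compound would help expose any unexpected pharmacology.

What if the tag changes expression, or the three clones differ? That changes the number of sites, which saturation binding measures, and leaves the affinity of each site alone under ordinary assay conditions. Misfolded receptor might appear on a blot, but it would contribute essentially no specific binding. The measured tracer affinity allows competition values to be converted to inhibition constants, and all twelve compounds face the same receptor at equilibrium, with background accounted for by the nonspecific wells and untransfected membranes.

None of these possibilities gives me a credible reason to expect a distorted ranking, and I am confident that the construct suits this purpose. Go ahead with the C-terminal fusion, the three clones and the binding experiments as planned.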